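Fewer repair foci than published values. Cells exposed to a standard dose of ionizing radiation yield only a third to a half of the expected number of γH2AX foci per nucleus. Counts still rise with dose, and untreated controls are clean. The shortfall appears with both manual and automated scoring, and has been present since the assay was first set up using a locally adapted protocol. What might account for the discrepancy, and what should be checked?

The likeliest explanation is a systematic difference from the published protocol, particularly in timing, imaging or fixation. The dose response and clean controls show that the stain is specific, and agreement between scoring methods argues against the software. As a guide, expect roughly 15 to 25 foci per Gy in G1 human fibroblasts at 30 minutes.

1. Fixation may be too late or too early. Counts peak at about 15 to 30 minutes and can halve within a couple of hours, so compare 15, 30 and 60 minutes.
2. Imaging may miss or merge foci. A single plane can easily lose half. Use a 60× or 100× oil objective, stacks at 0.3 µm steps, and 0.5 to 1 Gy to limit crowding.
3. Weak staining may hide small foci. Try 4% formaldehyde for 10 to 15 minutes, 0.2 to 0.5% Triton X-100 for 10 minutes, and an antibody titration.
4. Methanol and acetic acid, if used before staining, can extract histones. Omit the acid or, if you need it for FISH, fix in methanol and finish both antibody steps first, as completed staining can survive it. Results vary between labs, so check counts against methanol alone at a low dose.
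5. The benchmark may not apply. Lymphocytes typically give nearer 10 foci per Gy, so match cell type and cell cycle stage.
6. The delivered dose may be low. Have dosimetry checked in your actual dish position.

Start by reimaging an existing slide as full stacks. If counts stay low, run your protocol beside the published one on cells irradiated together. Recovery implicates the local adaptations, while a shortfall in both points to the dose or the cells.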